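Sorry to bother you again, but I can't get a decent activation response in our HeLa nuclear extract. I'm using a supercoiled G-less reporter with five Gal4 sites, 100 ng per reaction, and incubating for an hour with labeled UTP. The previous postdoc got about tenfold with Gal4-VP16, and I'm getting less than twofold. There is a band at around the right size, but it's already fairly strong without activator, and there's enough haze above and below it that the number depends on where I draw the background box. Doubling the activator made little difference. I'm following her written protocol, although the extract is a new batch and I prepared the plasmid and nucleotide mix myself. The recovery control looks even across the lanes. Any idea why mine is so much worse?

My best bet is that nonspecific transcription is inflating your basal signal. If GTP is present, from the new extract or your nucleotides, polymerases starting elsewhere on the plasmid can run through the cassette. RNase T1 trims those RNAs to nearly the size of the real product, giving a band that ignores activator. Incomplete digestion adds haze.

Check first that your mix contains 3′-O-methyl-GTP, typically around 0.1 mM, and that there is a working T1 step, since either could be missing from a written protocol. Remake the mix with fresh, high-purity NTPs and no GTP. If the extract is carrying nucleotides, dialyze an aliquot against two changes of its storage buffer for about two hours each.

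Next I'd suspect the plasmid, since nicks encourage nonspecific initiation. Run it uncut on a gel and make a new prep if much is open circular. The other possibility is that this extract has high genuine basal activity, leaving little room for activation. In that case, try 10, 25 and 50 ng of reporter, holding total DNA constant with a plasmid lacking the cassette, and then titrate the extract.

For the next run, compare your current conditions with fresh mix plus O-methyl-GTP and fresh T1, each with and without activator. Include a no-template lane to reveal labeling of extract RNA, and one with 1 to 2 µg/ml α-amanitin to reveal anything not made by Pol II. A promoterless cassette is especially useful if you have one, because nonspecific Pol II transcription is also amanitin sensitive. If any of her extract, plasmid or activator survives, swap each in singly.

If the background persists, measure correctly initiated RNA by primer extension. If the lanes clean up but activation stays low, try fresh Gal4-VP16 and then another extract, since batches can support basal transcription well yet respond poorly to activators.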